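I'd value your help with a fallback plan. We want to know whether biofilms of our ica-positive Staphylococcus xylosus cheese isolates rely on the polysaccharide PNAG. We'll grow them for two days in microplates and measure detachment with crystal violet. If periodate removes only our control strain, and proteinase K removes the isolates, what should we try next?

You'd be judging a polymer's importance with a treatment that needn't shorten it. Chains that are altered but unbroken can keep cells tied together, so a blank result is ambiguous.

That is probably why periodate leaves some PNAG-dependent S. epidermidis biofilms attached, though other labs find theirs all sensitive. In your species it's only a possibility, but it would have you studying proteins and overlooking an equally necessary sugar.

Try dispersin B, which cleaves PNAG, because periodate resistance can't rule out dependence, whatever the control and protease do. Begin with 20 µg/ml for 30 minutes at 30°C, beside periodate, proteinase K and matched buffer wells, and blot extracts with anti-PNAG antibody. A blot-positive isolate that detaches with dispersin B but not periodate would confirm the suspicion. If the protease removes it as well, report that it needs both PNAG and protein.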